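Serial reaction time tasks are meant to measure learning, by how much people slow down when a practiced sequence of button presses is replaced. People start adapting within a few repetitions, so averaging the whole replacement block probably understates the initial disruption. In general, a localized effect fades when combined with much that is little affected.

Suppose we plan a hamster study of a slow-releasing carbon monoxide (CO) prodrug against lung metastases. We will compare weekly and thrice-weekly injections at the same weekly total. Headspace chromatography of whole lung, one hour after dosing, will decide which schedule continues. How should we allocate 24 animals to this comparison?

The allocation depends on whether the endpoint can reveal the effect.

| Role | Reaction task | Hamster study |
|---|---|---|
| Effect sought | Early slowing | CO from the prodrug |
| Diluting material | Later, adapted trials | Endogenous CO |
| Combined figure | Block average | Total lung CO |
| Likely error | Learning understated | Useful schedule rejected |

In mice, effective dosing can leave lung CO without a measurable rise, probably because of this background. For hamsters, that is a suspicion, to be checked by seeing whether CO readings follow tumor response. The match also has a limit: trials can be rescored separately, but this assay cannot sort CO by origin.

The decision therefore needs a different endpoint, and a tissue CO increase should not select the schedule. Use four concurrent groups of six tumor-bearing hamsters, one for each schedule and one for each matched CO-depleted control. Follow tumor burden and tolerability for two to four weeks, and continue the tolerated schedule that best slows metastasis relative to its control.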